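How can a real effect leave almost no trace in a measurement? People who watch their own hand and a rubber one being brushed can feel that they own, and are touched on, both. A wrong-sided replica reduces mainly the ownership, so a score blending the two sensations understates its effect.

Likewise, a fluorescent ATP analogue may glow more as an enzyme changes shape, and less as its product leaves. When these coincide, they probably offset each other, and a step seems missing. In each case one readout covers two behaviours, with dilution in the first and cancellation in the second.

**Worked case**

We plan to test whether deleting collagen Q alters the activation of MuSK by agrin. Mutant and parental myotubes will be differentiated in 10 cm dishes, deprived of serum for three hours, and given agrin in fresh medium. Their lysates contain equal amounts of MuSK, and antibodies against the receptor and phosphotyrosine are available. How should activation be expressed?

MuSK in a lysate is also a composite, open to both problems. Internal receptor, inaccessible to agrin, pads the denominator as the touch ratings pad the illusion score. Meanwhile, a fall in surface receptor can offset a rise in its activation, like the opposed fluorescence signals. This appears to be what collagen Q loss does in culture, so phospho/total alone would make the mutant look normal.

Surface receptor therefore needs its own measurement. First obtain R, phosphotyrosine per precipitated MuSK, less the vehicle value. Then surface-biotinylate parallel unstimulated cultures to obtain S, captured MuSK per transferrin receptor, and measure total MuSK, T, in their input lysate. Express each relative to the parental line. Calculate R/S, or R × T/S if totals differ, before averaging replicates, and report it alongside R and S.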